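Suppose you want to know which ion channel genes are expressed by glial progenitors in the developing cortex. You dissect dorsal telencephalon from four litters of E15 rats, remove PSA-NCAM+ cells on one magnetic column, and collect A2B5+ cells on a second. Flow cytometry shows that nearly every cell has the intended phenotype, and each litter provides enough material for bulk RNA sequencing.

A library made that afternoon would credit glial progenitors with channels that belong to neurons. In this tissue, roughly four in five A2B5+/PSA-NCAM− cells are postmitotic neurons. They really do have the phenotype you selected, so another column keeps them too.

What sets them apart is that they attach weakly and survive poorly in progenitor medium. So plate your cells on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Grow them at 37°C for about seven days, passage twice, and throw away whatever floats. Leave out serum, which induces astrocytes, and never swap bFGF for PDGF-AA, or you will keep the neurons and lose the progenitors.

The evidence for that starting proportion is limited, so stain for βIII-tubulin yourself, both before plating and in a sister well at the end. Zero positives among 300 cells puts contamination below about 1% with 95% confidence. Then rinse and lyse every replicate on the same schedule. Call the samples culture-expanded, because a week in a dish may change channel expression.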